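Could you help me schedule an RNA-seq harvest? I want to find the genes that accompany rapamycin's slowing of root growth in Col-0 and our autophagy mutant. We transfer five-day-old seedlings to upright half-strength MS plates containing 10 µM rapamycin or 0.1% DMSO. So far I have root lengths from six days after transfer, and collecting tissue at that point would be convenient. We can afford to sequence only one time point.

Find out when the drug is working before you book the harvest. Its effect can disappear within two days, so you might sequence recovered roots, and final lengths cannot reveal that. This timing is not well established across media, so run a pilot.

1. Dot each tip's position on the plate at transfer, then daily for six days.
2. For each genotype and day, calculate R = mean rapamycin increment / mean DMSO increment.
3. Compare and harvest both genotypes at one shared time before R heads back towards 1, probably around the first day.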